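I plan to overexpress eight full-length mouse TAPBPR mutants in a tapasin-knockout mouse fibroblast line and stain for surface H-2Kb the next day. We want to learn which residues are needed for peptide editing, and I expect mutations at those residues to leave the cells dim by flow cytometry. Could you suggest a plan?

Bright cells may mislead you. In tapasin-knockout human cells, overexpressed intracellular human TAPBPR rescues HLA-A\*02:01 even when the TN6 mutation disrupts binding to folded MHC-I. Fusing the luminal domain to the HLA-G transmembrane domain solves this there: wild type rescues and TN6 does not.

Build such fusions, but first check in your fibroblasts that an active one rescues and its TN6 counterpart fails at matched expression. The mouse fusion does not rescue HLA-A\*02:01, and failed rescue does not prove inactivity. Until your controls separate, judge the eight mutants by peptide exchange with purified protein.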